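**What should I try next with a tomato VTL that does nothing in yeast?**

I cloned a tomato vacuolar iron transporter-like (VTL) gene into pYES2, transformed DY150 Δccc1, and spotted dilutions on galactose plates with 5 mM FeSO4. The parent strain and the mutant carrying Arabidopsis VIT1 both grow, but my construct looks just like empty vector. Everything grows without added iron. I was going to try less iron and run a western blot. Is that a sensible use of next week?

**Best answer**

Yes, go ahead. The thing that would make me postpone those experiments is a negative obtained in BY4741, the deletion collection background. A plant VTL can show no rescue there and still restore growth in DY150, a W303 derivative, so a BY4741 negative needs repeating in DY150 before other troubleshooting. Your cells are already DY150, so you have no reason to change strains.

Your controls show that the plates work, although VIT1 growth does not guarantee that you would see a weaker transporter. Pour a series below 5 mM FeSO4 and spot fivefold dilutions of the same strains. At each concentration that still inhibits the empty-vector mutant, ask whether your construct does better than that mutant. It need not match the parent. Use the blot to see whether the protein accumulates on galactose, and check where it localises as well.

If nothing changes, report that the protein did not complement DY150 Δccc1 under the conditions tested. It could still transport iron in tomato.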